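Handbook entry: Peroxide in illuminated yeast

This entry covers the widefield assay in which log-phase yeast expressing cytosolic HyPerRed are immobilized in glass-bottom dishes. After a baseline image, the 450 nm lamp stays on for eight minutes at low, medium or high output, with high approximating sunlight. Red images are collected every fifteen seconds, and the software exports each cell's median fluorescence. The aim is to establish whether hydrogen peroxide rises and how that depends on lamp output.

1. Run a dish of C199S cells at every output, with identical settings and timing. This variant ignores peroxide and so reports the bleaching caused by the lamp. The whole measurement depends on it, because a decay curve fitted to the active sensor would remove real signal.

2. Calculate f(t) = F(t)/F(before) for every cell of both strains. This removes differences in starting brightness.

3. Inspect these traces, expecting about two minutes near 1.0 and then a decline that steepens with output. Oxidation gives at most about twofold brightening while bleaching keeps accumulating, so the lowest trace may hold the most peroxide. Evidence for this shape is limited, so note your own plateau length and fading rate. Dim light may allow a rise. Assume no initial photoactivation jump unless your controls show one.

4. Calculate R(t) = f_sensor(t)/mean[f_C199S(t)] using controls from the same time and output. Peroxide is visible only as a smaller loss in the sensor, and division recovers it.

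5. Plot mean R with its uncertainty next to both uncorrected traces, so readers can see the size of the correction. Expect R to exceed 1 and to increase with output.

6. Compare sensor and control statistically using the per-cell values from step 2, which retain the scatter of both groups. Choose a Mann–Whitney test if bright cells skew the data.

7. Add 0.4 mM peroxide to both strains under minimal illumination. Only the active sensor should respond, which confirms that the reference is insensitive.

8. Check the source by removing it, for example by deleting POX1. The corrected light response should shrink, while a preserved response to added peroxide shows that the sensor still works.

9. Report relative changes, since R is not a concentration, and state the assumption that both probes bleach alike.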